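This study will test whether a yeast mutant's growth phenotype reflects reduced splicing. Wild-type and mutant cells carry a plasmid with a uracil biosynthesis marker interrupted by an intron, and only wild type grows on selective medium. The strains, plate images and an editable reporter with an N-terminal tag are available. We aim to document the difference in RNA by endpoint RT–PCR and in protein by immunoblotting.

Growth requires less marker product than a gel or blot requires for detection. The assays therefore discriminate over different ranges of splicing efficiency, and the best plate reporter may yield almost no visible product in either strain. We will select a reporter separately for each assay.

1. **Construct a series.** Initial distances from branchpoint to 3′ splice site will be 12, 16, 21 and 30 nucleotides, subject to calibration. We will avoid nearer acceptors and very short spacing of around 6 nucleotides.

2. **Measure every combination.** Each construct, including the original, will be tested in both strains by growth, RT–PCR and immunoblot. Counterselection on 5-fluoroorotic acid will be included to expose milder defects.

3. **Assign reporters.** This is the decisive step. Plates will use a weak construct that supports only wild type. Gels and blots will use an intermediate construct with product well above background in wild type and clearly reduced in the mutant. Growth of both strains will not disqualify it. If the plate reporter already gives a clear wild-type signal, it can serve throughout.

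4. **Check detection.** The efficient construct will run alongside all samples. Truncated tagged protein from intron-retaining RNA, where visible, will confirm expression.

5. **Quantify spliced RNA.** Quantitative RT–PCR will use an exon-junction primer, validated on plasmids with and without the intron. Another transcript from the reporter plasmid will be the reference. Provided amplification efficiency is near perfect, relative abundance is 2^(Ct of reference − Ct of spliced product). This measurement matters most if the weak reporter must be retained.

6. **Interpret and report.** If controls work but neither strain shows spliced product, we will record the comparison as below detection and repeat it with a stronger reporter. Such lanes will not count as evidence of equal splicing or faulty plates. All constructs will be presented together.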